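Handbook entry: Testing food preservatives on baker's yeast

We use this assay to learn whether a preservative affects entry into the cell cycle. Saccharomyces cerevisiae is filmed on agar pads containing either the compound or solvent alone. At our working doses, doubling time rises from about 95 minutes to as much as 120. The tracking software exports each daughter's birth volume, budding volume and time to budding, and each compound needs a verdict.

The treated cells grow up to a fifth more slowly, which alone will make them bud smaller. Daughters of a given birth size keep nearly the same G1 duration at doubling times of 86–124 minutes, so low volume gain is no evidence of early entry.

1. Keep at least 100 daughters per treatment, all born 100 minutes or more before filming stops. Later births would favor short G1 phases.
2. Split the overlap of the central 80% of treated and control birth volumes into ten equal-width bins, because small newborns normally wait longer.
3. Average the ten differences in median G1 duration, treated minus control. Base the verdict on these minutes, since volume gain mixes timing with growth. A positive value means delay.
4. Score solvent replicates against each other to learn how large a difference noise produces.
5. Film untreated cells on carbon sources covering the same growth rates, and confirm that their curves of duration against birth size coincide. The rule comes from nutritional slowing, and extending it to chemicals is an assumption.
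6. Report hits as changes in time to budding, because a compound could affect bud emergence itself.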